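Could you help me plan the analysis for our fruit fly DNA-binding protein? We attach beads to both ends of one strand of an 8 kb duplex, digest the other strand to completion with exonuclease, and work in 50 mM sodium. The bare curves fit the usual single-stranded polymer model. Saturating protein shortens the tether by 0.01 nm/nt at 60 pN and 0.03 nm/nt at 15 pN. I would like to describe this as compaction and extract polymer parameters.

You can go ahead with that interpretation. Shortening becomes ambiguous on force-melted duplex, where a protein can link the slack complement to the stretched strand and divide the load between them. Your digestion removed the complement, so one strand carries the full tension throughout.

First, report the shortening at each force as compaction, with its uncertainty across tethers. The larger change at 15 pN makes sense because tension opposes bending and wrapping. Add a few intermediate forces to define the trend.

Next, equilibrate with saturating protein at high force and record a rapid release, so that occupancy changes little along the curve. Fit the bare and coated curves to

x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S),

where L is contour length per nucleotide, p is persistence length, S is stretch modulus and kT is 4.11 pN·nm. Keep the fit above about 10 pN, since disruption of secondary structure can lengthen the tether below that.

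Finally, compare the parameters. A lower L indicates length taken up by protein, while a lower p indicates a more flexible or bent chain.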